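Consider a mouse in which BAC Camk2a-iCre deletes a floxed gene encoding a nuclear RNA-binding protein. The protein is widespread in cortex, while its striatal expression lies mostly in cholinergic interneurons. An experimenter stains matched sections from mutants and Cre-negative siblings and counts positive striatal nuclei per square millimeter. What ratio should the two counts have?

Let the control density be N, of which a fraction f is cholinergic. Let r be the fraction of cholinergic cells that have ever undergone recombination. Excision is irreversible, so even transient Cre activity contributes.

Once old protein clears, N × f × r nuclei become negative. If other expressing cells are spared, N − N × f × r remain, giving:

mutant/control = 1 − f × r.

Treating the driver as specific to projection neurons sets r to zero and predicts no change. For this line, however, r is roughly 0.8. With f near 1, the ratio is about 0.2. An efficient locus can outperform a reporter, so expect about 80–90% fewer nuclei.

Obtain f by co-staining controls for the protein and choline acetyltransferase (ChAT). Obtain r by scoring ChAT cells in a Cre reporter cross, which is worthwhile because the 0.8 value rests on sparse evidence and may not transfer to other lines.

Nothing in this derivation requires cell death. Count ChAT cells independently: unchanged density indicates that surviving neurons lost the protein.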